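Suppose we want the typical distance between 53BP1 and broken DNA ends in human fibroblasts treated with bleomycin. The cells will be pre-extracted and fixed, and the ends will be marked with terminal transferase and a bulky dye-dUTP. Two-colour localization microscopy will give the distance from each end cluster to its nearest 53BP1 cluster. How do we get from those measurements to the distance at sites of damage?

Averaging all the distances would mix damage sites with whatever else was labelled. Suppose a treated nucleus has U baseline clusters with mean distance b, and D damage-added clusters with mean distance d. The observed mean is

m = (Ub + Dd) / (U + D).

If treatment leaves the baseline clusters and their distances unchanged, untreated cells supply U and b. With T clusters per treated nucleus, D = T − U, and

d = (Tm − Ub) / (T − U).

A small denominator makes this estimate unstable, so the reaction should maximize T − U. Extra natural dNTPs or reduced incubation reportedly lowers counts in fixed human cells, but a lower total cannot tell us which term fell.

We therefore measure both. A serviceable first reaction uses 50 µM dye-dUTP and 10 µM total dNTPs for 12 hours at 37 °C. We compare it with one-hour and 100 µM dNTP variants, holding thresholds constant and including transferase-free controls for each duration. Among reactions with low control counts, we take the largest T − U and calculate the 53BP1 distances from that.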